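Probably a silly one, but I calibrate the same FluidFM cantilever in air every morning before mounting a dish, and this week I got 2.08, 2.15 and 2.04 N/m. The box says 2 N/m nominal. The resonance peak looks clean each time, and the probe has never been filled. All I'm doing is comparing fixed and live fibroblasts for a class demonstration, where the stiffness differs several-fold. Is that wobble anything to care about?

No, that wobble is normal. Your readings average 2.09 N/m and all fall within about 3% of that, which is good repeatability for a calibration whose absolute uncertainty is typically around 10%. Small changes in laser position and peak fitting easily account for it, and the number on the box is only approximate. A few percent cannot hide a several-fold stiffness difference.

Use 2.09 N/m throughout and measure both dishes with the same probe. The one thing to redo is the deflection sensitivity once you are in liquid, because it changes from the value in air. Let the probe settle for 10 to 15 minutes, take a few curves on a bare patch of the dish, and repeat that if you move the laser.

For the demonstration, use the same approach speed for both samples, around 1 to 2 µm/s, and press on a similar thick region of each cell, since thin edges mostly report the dish underneath. Comparing the first 500 nm or so of indentation in five to ten cells each should make the difference obvious. Run the live cells first so that no residual fixative is carried over.

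I'd only inspect the probe if the value jumped by 15 to 20% or the resonance peak in air clearly shifted or split.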